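When you induce ectopic heads in Hydra vulgaris by holding wounds open, the outcome depends on strain. After head and foot removal and 12 hours of transverse impalement, Basel and 105 form ectopic oral structures, but AEP does not. Defaulting to AEP can leave you with no response to measure. Stronger inhibition in its body column is one possible explanation, and a weaker or briefer wound response is another.

Early Wnt expression will not warn you. All three strains upregulate Wnt pathway genes after 12 hours of impalement. Basel does so with or without its head and foot, yet forms ectopic structures only without them. AEP therefore remains suitable for measuring this early induction. Treatment comparisons within a stock that already forms ectopic heads also need no change of strain.

For lateral heads, remove the head and foot, immediately pass 0.3 mm fishing line transversely through the middle of the body column, and leave it for 12 hours. In Basel, immediate withdrawal also works but yields fewer ectopic tentacles. Exclude animals that heal around the line, and count ectopic tentacles on day four. The Basel response depends at least partly on β-catenin/TCF activity, and recovery in 5 µM iCRT14 reduces it relative to 0.05% DMSO.

For aboral heads, use Basel. Remove the head and aboral third, thread the animal lengthwise for 12 hours, then cut off the oral half. Expect a little over half to form a full or partial aboral head, and none without that last cut. The regenerating oral end probably suppresses the aboral wound, although the fresh injury or shorter fragment could also explain why cutting helps.

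Whether other AEP stocks or AEP-derived transgenic lines also fail is not established, so pilot them before committing. Remove the head and foot from about 30 animals each of your stock and Basel, and run the transverse protocol, with impaled intact animals as negative controls. If your stock responds, use it. If only Basel responds, switch strains. If neither responds, check your technique and culture conditions.

To induce lateral heads by wounding, use Basel or 105, and remove both head and foot before impaling for 12 hours. For aboral heads, use Basel without its head and aboral third, and cut off the oral half after 12 hours of threading.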